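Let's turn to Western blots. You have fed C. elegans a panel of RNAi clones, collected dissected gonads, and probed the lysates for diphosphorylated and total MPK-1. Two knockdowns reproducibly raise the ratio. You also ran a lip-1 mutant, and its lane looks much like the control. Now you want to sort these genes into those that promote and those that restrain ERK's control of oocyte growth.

Most people would call the two strong lanes inhibitors and dismiss lip-1. But a lysate averages over the gonad, and location matters. Ras-driven small oocytes are attributed to premature activation in early pachytene. Activation in the loop alone is insufficient, yet both feed the same band. Animals lacking rskn-1 have extra loop signal, and that mutation suppresses activated Ras and enhances weak mpk-1. Judging by phosphorylation, you would sort it backward. Perhaps RSKN-1 both relays the signal and supplies feedback. That is unproven, and the genetics rests on one deletion, so test your own genes.

First, recover the spatial information. Tag control and experimental gonads with different marker antibodies, stain them in one tube, and image one slide with the exposure fixed on wild type. Score early pachytene, midpachytene, the loop and proximal oocytes.

Second, look at the oocytes. If they are normal and only the loop is brighter, you have no grounds to expect enhancement of Ras. If the protein is an ERK substrate, take suppression seriously.

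Third, and this is what decides your sorting, cross mutations in each gene into weak mpk-1 and activated let-60. Losing a promoter makes the large mpk-1 oocytes larger and rescues the small Ras oocytes. Losing an inhibitor does the reverse. Run every genotype at 20 and 25 °C, because even nulls can depend on temperature.

Fourth, check a substrate, such as phosphorylated HTP-1, and look for pachytene nuclei lingering beyond the loop, which would fit reduced signaling.

And your unremarkable lip-1 lane? Laboratories disagree about whether its germline signal falls, holds or rises, even with the same allele. Stain the region you care about, measure your output, and ask whether weak mpk-1 makes any defect better or worse.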